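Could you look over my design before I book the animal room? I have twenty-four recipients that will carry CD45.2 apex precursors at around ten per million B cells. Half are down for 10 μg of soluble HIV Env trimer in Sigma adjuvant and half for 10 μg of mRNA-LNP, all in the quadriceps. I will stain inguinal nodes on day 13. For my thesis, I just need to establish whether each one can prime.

Make three groups of eight, and give your main protein group its dose intraperitoneally. From muscle, this kind of preparation may recruit almost no rare precursors even when the trimer is good, so your current design could wrongly rule it out. Mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, inject it all, and stain spleens on day 13. Leave the mRNA regimen unchanged, and make quadriceps protein your route control. The effect rests on limited mouse work, and that third group checks it for your trimer.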